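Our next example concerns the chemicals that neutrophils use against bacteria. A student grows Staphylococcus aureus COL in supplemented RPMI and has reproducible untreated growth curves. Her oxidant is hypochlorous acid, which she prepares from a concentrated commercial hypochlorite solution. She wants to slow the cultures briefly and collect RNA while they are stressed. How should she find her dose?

Most people would run a dose series in the medium she already uses, and here they would be right. RPMI causes trouble with hypothiocyanous acid, whose dilute enzymatic stocks can stall COL in LB yet fall short in RPMI. But she has hypochlorous acid, so that ranking cannot be assumed, and her concentrated stock leaves room to raise the dose. She should stay in RPMI, measure the stock, and titrate at a fixed cell density alongside an untreated control. Then she picks a recoverable delay that spans her harvest without reducing viable counts.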